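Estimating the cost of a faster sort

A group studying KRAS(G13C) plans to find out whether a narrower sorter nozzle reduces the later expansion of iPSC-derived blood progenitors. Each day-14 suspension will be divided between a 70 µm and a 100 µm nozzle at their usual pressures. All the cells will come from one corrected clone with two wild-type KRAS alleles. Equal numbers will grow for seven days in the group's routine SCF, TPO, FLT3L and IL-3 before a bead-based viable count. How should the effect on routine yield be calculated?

Begin with what produces a count. A well seeded with N₀ viable cells ends with N = N₀ × F, where the fold expansion F reflects a week of division and death. F depends on the genotype, the medium and the handling.

A ratio between genotypes therefore belongs to the medium in which it is measured. Heterozygous KRAS(G13C) iPSC-derived progenitors cycle more and die less than isogenic wild type in SCF plus FLT3L, but give fewer cells than wild type with IL-3. Labs differ in what they find, so anyone ranking those genotypes should check with and without IL-3.

Here both arms come from one wild-type suspension. There is no mutant signaling and no mutant population with a different mix of progenitors. With genotype and medium fixed, the ratio measures the effect of the sort, and the ordinary paired calculation follows.

1. The cytometer samples beads and cells in the same proportion. Hence N = (viable cell events ÷ bead events) × beads added to the whole well's harvest.

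2. Divide N by the number seeded to obtain F, and average the replicate wells for each nozzle.

3. For each suspension, calculate R = F(70 µm) ÷ F(100 µm). Any batch factor that multiplies both arms equally cancels.

4. Take ln R, so that a halving and a doubling lie equally far from zero. Across n independent suspensions, calculate its mean m and standard deviation s.

5. The estimated yield ratio is exp(m). Its 95% confidence interval is exp(m ± t × s/√n), where t is the two-sided critical value for n − 1 degrees of freedom.

Run the comparison in the routine four-cytokine medium as planned, and report 100 × [1 − exp(m)] as the percentage of yield lost with the narrower nozzle.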